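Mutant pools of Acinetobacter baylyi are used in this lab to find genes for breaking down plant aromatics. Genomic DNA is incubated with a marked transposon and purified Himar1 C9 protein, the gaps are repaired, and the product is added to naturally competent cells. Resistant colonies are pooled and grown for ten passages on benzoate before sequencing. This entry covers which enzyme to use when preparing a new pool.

1. Check whether cells must maintain the transposase gene. Weaker enzymes help when a replicating plasmid carrying both C9 and its transposon cannot be propagated until induction. Our enzyme is supplied as protein, so nothing can leak during the ten passages.
2. Keep using C9, because high activity gives more insertions in the tube. Switching to E137K would sacrifice yield for no benefit.
3. Repair, transform and select as usual. Pool independent reactions until unique chromosomal junctions plateau at adequate sequencing depth, since colony counts can overstate diversity.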